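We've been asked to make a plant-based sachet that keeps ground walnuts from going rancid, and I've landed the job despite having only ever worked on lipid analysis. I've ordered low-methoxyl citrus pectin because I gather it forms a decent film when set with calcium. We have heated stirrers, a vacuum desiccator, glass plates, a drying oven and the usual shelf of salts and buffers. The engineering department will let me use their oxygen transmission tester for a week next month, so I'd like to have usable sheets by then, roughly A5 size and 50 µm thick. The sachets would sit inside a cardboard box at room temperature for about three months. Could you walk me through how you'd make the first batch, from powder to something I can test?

Per sheet, sprinkle 2.5 g pectin into 100 mL deionised water containing 0.7 g glycerol. Stir at 60 °C until dissolved, then degas in your desiccator. Pour into an 18 × 24 cm rim on levelled glass and dry overnight at 40 °C.

Peel, dip in 2% calcium chloride for two minutes, rinse briefly and redry with the edges clamped. If sheets crack, add 5% glycerol to the bath and rinse.

Adding calcium before casting tends to make lumps, but try one undipped batch, slowly stirring in up to 0.3 g dissolved calcium propionate at 75 °C. It raises the pH, probably aiding crosslinking, and may block oxygen better than chloride. This doesn't always hold, so test both.

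Trim to A5, check the thickness and scale the next pour accordingly. Condition several sheets for 48 hours over saturated magnesium nitrate (53% humidity), reject any with pinholes, and test at your storage humidity, since moisture weakens the barrier.

Try sealing early, because calcium pectin heat-seals poorly and may need adhesive.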